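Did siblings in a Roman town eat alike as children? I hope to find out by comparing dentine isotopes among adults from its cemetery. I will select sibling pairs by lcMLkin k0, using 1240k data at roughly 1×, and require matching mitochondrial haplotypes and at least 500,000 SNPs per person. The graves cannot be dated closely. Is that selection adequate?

Your "siblings" could include a mother and child, raised decades apart. lcMLkin sometimes confuses these relationships in data like yours, possibly through genotype errors. Impute each person separately with GLIMPSE, run ancIBD, and plot number against total length for segments over 12 cM. Parent and child share nearly whole chromosomes throughout, while siblings share about three quarters of the genome in more pieces. For unclear pairs, compare mismatch in 1 Mb windows with secure pairs, where flatness suggests parenthood. Compare diets only for siblings supported by these patterns and their other relatives, and set unresolved pairs aside.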